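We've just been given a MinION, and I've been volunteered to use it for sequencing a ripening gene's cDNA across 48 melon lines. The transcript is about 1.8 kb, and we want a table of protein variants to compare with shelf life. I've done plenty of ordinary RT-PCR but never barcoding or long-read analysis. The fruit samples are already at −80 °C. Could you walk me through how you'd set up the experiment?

I'd amplify each line separately, barcode the products and run all 48 on one flow cell.

1. Extract RNA from ripe flesh with a polysaccharide-tolerant method, treat with DNase and reverse transcribe 1 µg with oligo(dT).
2. Design primers in conserved UTR sequence and pilot them on four diverse lines. Amplify every line separately with two non-overlapping forward primers, one near the start codon, and a common reverse. If a line has a duplicated first exon with a different UTR, one primer can hide a protein variant. Use a proofreading polymerase, 25 to 28 cycles and generous extension to limit chimeras.
3. Check products on a gel, clean with 0.6× AMPure beads, quantify by Qubit and pool each line's two products.
4. Follow Nanopore's amplicon protocol for the Native Barcoding Kit 96 V14, using about 200 fmol (240 ng) each. Order its NEB reagents too, and include a water control, a few duplicates and a Sanger-verified sample.
5. Check the R10.4.1 flow cell's pores, and practise loading without bubbles. Aim for 500 to 1,000 reads per line, usually a few hours' running.
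6. Basecall and demultiplex in MinKNOW in super-accurate mode, which needs a good GPU.
7. Keep full-length reads, split them by forward primer, align with minimap2, call variants with Clair3 and phase with WhatsHap. Translate each allele separately, because a single consensus hides heterozygotes.
8. Inspect variants in IGV and confirm frameshifts by Sanger, especially in homopolymers. If the primers disagree, sequence that line's genomic locus, including the upstream region.

If a line won't amplify, try genomic DNA, since long-keeping melons may barely express the gene. When comparing shelf life, account for melon group and climacteric type, which can create false associations.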